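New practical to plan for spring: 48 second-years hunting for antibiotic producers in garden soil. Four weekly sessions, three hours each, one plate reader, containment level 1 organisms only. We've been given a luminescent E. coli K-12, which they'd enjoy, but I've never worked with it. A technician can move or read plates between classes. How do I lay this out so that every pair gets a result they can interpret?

I'd use an agar plug assay, with inhibition zones as the main result and luminescence as the bonus. Give all 24 pairs a known level 1 producer, pretested against your E. coli, because few soil isolates inhibit Gram-negatives. Clear culturing soil unknowns with your safety officer, or substitute coded level 1 strains.

In week one, plate thousandfold to hundred-thousandfold dilutions of air-dried soil on tenth-strength tryptic soy agar at 25 to 28 °C. In week two, each pair streaks six colonies and the producer as dense patches. In week three, they transfer plugs onto lawns of E. coli and the more susceptible Bacillus subtilis 168, alongside a 10 µg gentamicin disc and a sterile plug. The technician incubates these overnight at 30 °C, photographs and refrigerates them.

In week four, students measure zones and test liquid from frozen and thawed plugs, adding 20 µL to 180 µL of growing E. coli in white plates. Duplicates with controls fit four pairs per plate, so six plates cover the class. Read at zero and 60 minutes, remembering that dimming shows disturbed metabolism, which needn't mean death.

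Rehearse once beforehand, checking the strain's preferred temperature, resistance marker and substrate needs. A full lux operon glows unaided, whereas firefly luciferase needs luciferin. Keep spare producer plates so that a failed culture doesn't end anyone's experiment.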